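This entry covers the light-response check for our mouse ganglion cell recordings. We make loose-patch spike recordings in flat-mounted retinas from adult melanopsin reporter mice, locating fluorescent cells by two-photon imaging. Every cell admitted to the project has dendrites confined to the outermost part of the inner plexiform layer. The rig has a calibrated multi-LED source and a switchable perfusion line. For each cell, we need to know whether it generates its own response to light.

Use ordinary synaptic blockade. That test undercounts when a survey includes cell types whose weak melanopsin currents probably cannot trigger spikes alone. Such surveys also need a drug-free comparison of cone-matched, rod-saturating spectra, with a pass on either test accepted. Here, the dendritic stratification identifies every cell as M1, the type whose large melanopsin current can drive firing unaided. A spectral comparison would add little and often misses these cells.

1. **Dark-adapt for 90 minutes and keep imaging brief.** Earlier light exposure, including the laser scan, can alter sensitivity. Let the cell recover in darkness after targeting.
2. **Record responses to 500 ms flashes.** These provide a reference for judging the drugs.
3. **Perfuse 80 µM DNQX with 130 µM DL-AP4.** Together they interrupt transmission of rod and cone signals.
4. **Repeat the flashes.** The fast synaptic response must be gone before any remaining firing can be called intrinsic.
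5. **Give ten 10 s steps at 460 nm, 90 s apart.** Use about 15.7 log melanopsin-effective photons/cm²/s. Melanopsin responses build and decay slowly, so both steps and gaps must be long.
6. **Find peak firing with a sliding 10 s window.** Search from light onset to 15 s after offset, because the discharge can outlast the stimulus.
7. **Compare the peak with the preceding 10 s baseline.** Score an increase at p < 0.0025 as an intrinsic response. No second test is needed to confirm it.
8. **Inspect negative traces.** Spikes that shrink and disappear in bright light may indicate depolarization block. Log failures as "no response detected".
9. **Report the result for M1 cells only.** This sample cannot estimate how many ganglion cells use melanopsin overall.

Experience with these assays is mixed between labs, so check the settings on our rig. Apply the same analysis to recordings made in darkness to see how often peak selection alone produces a pass.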